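A treatment that helps in moderation can lose its value when applied more heavily.

Ketones in natural organic matter are tagged for mass spectrometry by turning them into amines. A middling reagent dose works best, whereas a large excess labels almost as poorly as a shortage. Nobody knows why.

Certain peptide fibres can be polymerised by light. Acidifying them forces stronger assembly, yet can yield less polymer than a runny neutral solution, probably because the reaction needs a particular packing. In both cases, testing only the extremes conceals the best condition.

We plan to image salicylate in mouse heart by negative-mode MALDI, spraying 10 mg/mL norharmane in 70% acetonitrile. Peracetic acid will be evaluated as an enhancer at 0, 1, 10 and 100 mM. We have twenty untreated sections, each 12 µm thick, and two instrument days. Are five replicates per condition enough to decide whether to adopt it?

Tenfold gaps can hide an entire rise and fall, and replication cannot fill them.

| System | Input | Output at risk |
|---|---|---|
| Ketones | Reagent dose | Labelling |
| Peptides | Acidity | Polymer |
| Heart | Oxidant | Salicylate signal |

We could thus confidently reject a useful additive. On liver, kidney and tumour, 1 mM does little, 5 mM roughly doubles signal, and 10 mM is worse than none, probably partly through coarser crystals. Heart needs checking.

Spend fifteen sections on triplicates at 0, 2, 3.5, 5 and 7 mM, spotting equal droplets of 1 mM salicylate before spraying. Compare m/z 137.02, inspect the coating on tissue, and require both fine, even crystals and a gain exceeding replicate scatter.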